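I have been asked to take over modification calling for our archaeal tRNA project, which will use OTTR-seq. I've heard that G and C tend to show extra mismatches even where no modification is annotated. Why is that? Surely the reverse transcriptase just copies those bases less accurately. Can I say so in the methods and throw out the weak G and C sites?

I am running the observation and its explanation together. Those G and C positions do misincorporate more than A and U, often topping 5% and passing a base-specific test. Error intrinsic to the bases is my best guess at why, but modifications missing from the annotation might supply part of the signal, and my mismatch counts won't separate the two. The methods should state the pattern and only suggest the reason.

What I can measure is how often each base passes 5% with significance at well-covered, established unmodified positions, clear of modified neighbours. I'll use mature reads, with a beta model against each base's 75th-percentile rate. If every background is comfortably lower, a single cutoff will do. If G and C pass distinctly more often, I'll begin with 10% for them and 5% for A and U, plus adjusted p below 0.05.

Throwing out the weaker significant sites would lose real modifications along with the false ones. I'll keep them, marked as moderate-confidence.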